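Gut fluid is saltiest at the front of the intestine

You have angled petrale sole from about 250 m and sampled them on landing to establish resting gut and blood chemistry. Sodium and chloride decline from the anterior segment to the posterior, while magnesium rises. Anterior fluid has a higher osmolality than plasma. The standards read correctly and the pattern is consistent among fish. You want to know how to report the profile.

Reporting this as resting absorption could credit the intestine with a gradient made during capture. Hauling probably forces in seawater, which adds NaCl and dilutes Mg²⁺ anteriorly. Lacking a swim bladder is no safeguard, and fish caught alike can share the same bias. Estimate resting values from recovered fish as follows.

1. Confirm that the fish survive ascent. Move most straight into aerated seawater at bottom temperature, and sample the others on deck for comparison.
2. Keep the tanks quiet and at that temperature. Stagger sampling across about nine days to seven weeks and look for stable values, since the minimum recovery time is unknown.
3. Allow at least four days without food or handling before sampling. Record gut contents in both groups, whose feeding will differ.
4. Draw blood, euthanise, and empty each segment into its own tube. Remove solids and treat all samples alike.
5. Test group, segment and their interaction, allowing for repeated measurements within each fish.
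6. Compare each animal's gut and plasma osmolalities, which should be close at rest. Suspect intrusion when anterior fluid is around 100 mOsm/kg higher, with high Na⁺ and low Mg²⁺.
7. Estimate the rough seawater fraction from anterior Na⁺ as (deck − recovered)/(seawater − recovered).
8. To examine capture stress, chase some recovered fish through progressively warmer water for as long as the ascent lasted. Stress may explain part of a plasma osmolality rise. Chasing omits dragging, and its effect on gut fluid is untested, so collect that too if you have enough fish.

State that recovery also changes pressure, leaving a true depth effect possible, and expect effect sizes to vary among species. If you cannot hold fish, report your data as post-capture values and draw no conclusion about resting absorption. Deck samples still appear suitable for intestinal total CO₂ and for the mass and mineral composition of carbonate precipitates.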